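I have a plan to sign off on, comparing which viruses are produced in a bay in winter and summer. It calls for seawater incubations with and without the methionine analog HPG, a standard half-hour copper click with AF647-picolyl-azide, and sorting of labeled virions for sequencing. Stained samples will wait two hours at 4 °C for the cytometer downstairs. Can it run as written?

Deterioration before sorting is the familiar fear, but two cold hours is comfortably within the 12 allowed.

I'm less easy about using a brightness cutoff on such minute objects. When even well-stained targets barely exceed noise, understaining selects only the brightest. Virions with little HPG, perhaps commoner in winter, could drop out, and I'd mistake their absence for seasonal turnover.

Half an hour might suffice in this bay, but I shouldn't assume so. I'll rewrite the default as six hours under argon with 0.1 µM dye, which can lift signal, lessen background and still leave DNA that sequences. The fresh, argon-bubbled mix will supply 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of aminoguanidine and ascorbate, reacting in darkness at room temperature with little headspace. A pilot will compare both times on labeled and control concentrates at unchanged settings. Unless the short click separates them well, both seasons get the long one.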